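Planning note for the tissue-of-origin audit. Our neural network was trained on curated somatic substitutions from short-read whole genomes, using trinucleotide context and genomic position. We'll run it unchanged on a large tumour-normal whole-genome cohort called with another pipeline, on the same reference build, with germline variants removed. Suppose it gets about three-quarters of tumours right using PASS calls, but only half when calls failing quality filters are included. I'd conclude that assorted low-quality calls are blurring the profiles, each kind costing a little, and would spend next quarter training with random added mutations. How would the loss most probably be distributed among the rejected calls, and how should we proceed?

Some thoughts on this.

Does the drop show that every kind of rejected call costs a little? No. It gives me only the total, and the filters remove very different things.

Is a general pipeline mismatch responsible? It might explain some errors with PASS calls, but both comparisons share the caller and reference build. Is it inherited variation? Germline removal makes that less likely, though some can leak through.

What would scattered errors do? They would flatten the profiles. The network pools thousands of mutations, so I expect some tolerance, except in tumours with few real ones.

What else can a rejected call carry? It has a position and a sequence context, and the network treats both as biology. Mismapped reads and recurrent error sites pile up in the same regions across patients. They can imitate a regional mutation pattern. Oxidative damage during library preparation adds C to A changes, which can resemble smoking. A network trained on curated calls has had little reason to ignore either. Meanwhile, some calls rejected for weak support are real subclonal mutations and may be harmless.

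So I expect one or two classes to cause most of the loss, with the rest costing little. I am fairly confident of that unevenness. My leading suspect is recurrent mapping artefacts, such as those flagged by a panel of normals, because they distort both inputs. That identification is more tentative. Random added mutations would not reproduce their structure.

I would hold off on the quarter of retraining and keep PASS calls for the audit. I would add each rejection class back separately, and also remove each from the full set, since flags overlap. I would compare each addition with the same number of random mutations per tumour. If one class dominates, I would simply keep filtering it out.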